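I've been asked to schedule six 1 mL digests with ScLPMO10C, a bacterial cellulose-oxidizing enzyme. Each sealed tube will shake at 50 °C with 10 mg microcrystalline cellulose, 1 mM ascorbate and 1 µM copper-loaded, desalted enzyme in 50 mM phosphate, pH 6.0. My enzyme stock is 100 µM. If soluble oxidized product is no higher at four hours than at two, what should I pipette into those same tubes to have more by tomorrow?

My instinct is to reach for ascorbate, because it is cheap and gets consumed. But a stalled ScLPMO10C reaction under these conditions still has usable reducing power and cellulose. What it has lost is working enzyme. More ascorbate doesn't restart it, even with extra cellulose, whereas fresh enzyme does.

Could I add both to be safe? No, because with this enzyme a second 1 mM of ascorbate gives less product than the fresh enzyme would give by itself. Excess hydrogen peroxide is a suspected reason for that penalty, though my choice is the same whatever causes it.

So I need another 1 µM enzyme, which is about 10 µL of stock per millilitre. I'll reserve 60 µL plus a little for pipetting losses. That doubles the protein I spend, and I won't promise anyone twice the product.

At hour four I'll leave the original liquid in place, add only the enzyme, reseal the tubes and shake them at 50 °C for 20 more hours.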